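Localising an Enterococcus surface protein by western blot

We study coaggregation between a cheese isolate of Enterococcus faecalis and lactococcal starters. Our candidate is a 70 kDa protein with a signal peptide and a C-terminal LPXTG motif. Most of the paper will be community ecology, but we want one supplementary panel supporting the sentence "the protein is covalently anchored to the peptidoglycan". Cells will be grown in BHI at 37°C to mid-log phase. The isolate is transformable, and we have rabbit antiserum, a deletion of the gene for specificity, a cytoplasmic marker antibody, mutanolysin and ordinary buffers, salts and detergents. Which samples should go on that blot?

The choice depends on what could put a band in your wall lane without a covalent bond. The usual preparation digests intact cells with mutanolysin in sucrose and calls the supernatant the wall fraction. Leakage from lysed protoplasts could contaminate that, but your cytoplasmic marker would reveal it. Rabbit serum might recognise another enterococcal protein, but the deletion covers that.

What neither control addresses is that dissolving the wall also frees proteins that were merely stuck to it or caught beneath it. You could get a perfectly clean fractionation from a protein that sortase never touched. The LPXTG motif makes anchoring likely, but that blot would add only wall association. Since the isolate is transformable, you could delete sortase or mutate the motif, though that is weeks of work for less direct evidence than your detergents can provide.

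An anchored protein should stay with peptidoglycan through boiling SDS and enter the gel only once the glycan is cut. So break the cells mechanically, letting trapped material escape, pellet the walls, boil them twice in about 4% SDS, and wash them thoroughly in water, since leftover detergent can inhibit mutanolysin. Boiling should also disable the native autolysins and proteases that might otherwise release your protein during incubation. Split the walls equally, incubate with and without mutanolysin, spin, and keep the supernatants.

I would load six samples: wild-type total digest, the first SDS extract, the final SDS extract, the mock-treated wall supernatant, the mutanolysin-treated wall supernatant, and identically digested walls from the deletion. Use matched cell equivalents and probe with both antibodies. Look for specific signal released by the enzyme, with the final extract and mock lanes essentially blank and no cytoplasmic marker in the walls. It may run as a smear or ladder above the mature protein because wall fragments remain attached, and some precursor in the first extract is normal. With that pattern, I would be quite comfortable writing your sentence.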